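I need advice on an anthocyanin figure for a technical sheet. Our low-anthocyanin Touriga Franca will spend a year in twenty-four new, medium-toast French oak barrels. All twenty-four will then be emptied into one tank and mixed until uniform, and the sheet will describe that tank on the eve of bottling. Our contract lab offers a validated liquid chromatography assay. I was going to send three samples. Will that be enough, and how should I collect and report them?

Yes, three samples from the tank are enough for this routine job.

Sampling gets demanding when a few barrels must stand in for many. In low-anthocyanin Touriga Franca given a year in new French oak, total anthocyanins by the Somers–Evans color assay have a standard deviation between barrels of roughly 30–50% of the mean. Estimating the barrel average to ±15% that way can require dozens of barrels.

You, however, will be sampling after all the wine has been combined. Each barrel will contribute to the tank in proportion to its volume, so there is no chance of choosing unrepresentative ones. Your figure won't depend on Somers–Evans readings either. Only the ordinary uncertainty of drawing and analyzing one uniform wine remains.

1. Complete the blending, mixing and any final additions, so that the wine you sample is the wine the sheet describes.
2. Flush the sampling valve to clear any wine standing in it.
3. Make three separate draws into clean bottles. Fill them to the top, seal them, and label them with the tank and date.
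4. Keep them cool and dark, and deliver them promptly.
5. Ask the lab for its normal analysis, with a note of which pigments it totals and which standard it uses to express the concentration.
6. Add the three results and divide by three. Report that mean in milligrams per liter with the lab's stated measurement uncertainty.
7. Name the assay and sampling date on the sheet, because different assays give different totals and free anthocyanins decline as wine ages. Describe the value as the concentration in the finished blend.

Send the three tank samples as planned and print their mean.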